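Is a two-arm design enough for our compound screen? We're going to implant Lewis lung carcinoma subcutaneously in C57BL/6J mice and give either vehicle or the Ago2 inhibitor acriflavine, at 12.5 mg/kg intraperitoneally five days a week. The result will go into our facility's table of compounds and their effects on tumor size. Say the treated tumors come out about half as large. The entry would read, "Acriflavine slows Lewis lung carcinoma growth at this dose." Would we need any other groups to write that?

Two arms are enough, since a randomized comparison with vehicle tests exactly that sentence.

Extra groups become necessary when someone treats acriflavine as equivalent to deleting Ago2 and draws conclusions about immunity. The two slow this tumor similarly, but the knockout gains leukocytes and is held back by adaptive immunity, while treated tumors have fewer leukocytes and respond even in mice without T or B cells. Labs don't all agree on those findings, so a person making that substitution should check CD45+ counts and growth in Rag2-deficient hosts for both drug and knockout.

Your entry claims only that the compound slows growth. That holds whichever route it takes, and no leukocyte count could overturn it. Run the ordinary efficacy experiment:

1. Choose the group size from the variability you expect and the smallest effect you care about. Fix the analysis day and humane endpoints beforehand.
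2. Inject the same number of viable cells into every mouse, then randomize to drug or vehicle, spreading both treatments across cages.
3. Match the injection route, volume and schedule between arms.
4. Measure the tumors two or three times weekly, blind to treatment. Estimate volume as half the long diameter times the square of the short one.
5. Monitor weight and condition, and record any animal removed early along with the reason.
6. Analyze the curves with a model that accounts for repeated readings from each animal. Report the ratio of treated to control volume on the chosen day, with its confidence interval.

If that ratio is around 0.5 and its interval lies below 1, put your sentence in the table as written, along with the strain, tumor site and schedule.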